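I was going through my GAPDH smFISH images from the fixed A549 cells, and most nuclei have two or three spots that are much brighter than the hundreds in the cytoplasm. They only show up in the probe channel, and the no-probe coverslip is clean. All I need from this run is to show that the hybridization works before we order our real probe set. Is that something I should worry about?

No, those are almost certainly GAPDH transcription sites, and they're a good sign. Each active gene copy holds several nascent transcripts at once, so it looks much brighter than a single mRNA. Two or three per nucleus fits A549 cells, which are near triploid, and the number varies because transcription comes in bursts and genes replicate before division.

Together with hundreds of cytoplasmic spots and a clean no-probe coverslip, that shows your hybridization works. You don't need another control for this purpose, so go ahead and order the real set.

A few things will help with that run:

1. Aim for about 48 probes of 20 nucleotides each, or at least 25 to 30 if the transcript is short. Use the same dye if you can, since you know your microscope detects it.
2. Keep the fixation, hybridization and wash conditions the same, and bring a GAPDH coverslip along as the positive control.
3. Set exposure on the cytoplasmic spots, and exclude the bright nuclear sites when counting mature mRNAs.
4. Include knockout, knockdown or nonexpressing cells if available, because a no-probe control can't reveal off-target binding by the new set.

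Your real target will probably give far fewer spots, and may show transcription sites in only some cells.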